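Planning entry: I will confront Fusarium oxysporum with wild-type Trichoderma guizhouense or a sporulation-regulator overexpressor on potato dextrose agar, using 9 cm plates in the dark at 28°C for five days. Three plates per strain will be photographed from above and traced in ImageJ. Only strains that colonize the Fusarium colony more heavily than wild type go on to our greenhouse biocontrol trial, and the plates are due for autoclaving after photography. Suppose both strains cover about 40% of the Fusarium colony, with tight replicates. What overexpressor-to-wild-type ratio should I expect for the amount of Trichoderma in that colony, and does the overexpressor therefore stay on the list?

A photograph tells us how far Trichoderma has spread, but the amount present is that area multiplied by how much fungus occupies each square centimetre. If the Fusarium colony is 4 cm across, it has about 12 square centimetres of surface, and 40% is about 5. Tracing gives those 5 the same score whether they carry a thin web or a thick, sporing mat. A ratio of one follows only if the two strains are equally dense.

We should therefore ask whether spores could add enough to matter. A conidium has a dry mass of roughly ten picograms, and a heavily sporing surface can carry a hundred million per square centimetre. That is about a milligram, comparable to the mycelium underneath. Each spore also holds a nucleus, so the difference in genome copies could be larger than the difference in mass. Darkness tends to restrain wild-type sporulation, which leaves room for an overexpressor to pull ahead. However, early sporulation can also cost hyphal growth, and we have not established which way this regulator acts.

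Some other worries are smaller. Five days at 28°C is normally enough for contact and overgrowth, and at 40% neither strain has run out of colony to cover. Three plates are reasonable when replicates are tight. But that agreement only shows that area is repeatable, and more photographs would still miss density and the hyphae growing inside the colony.

Weighing would mix the two fungi, whereas species-specific qPCR can separate them, counting Trichoderma spores and hyphae together. The material it needs will be lost in the autoclave.

Keep the overexpressor on the list provisionally. I am confident that equal coverage cannot give you the amount ratio. My guess is above one, possibly severalfold in genome copies, but even the direction is uncertain. Before autoclaving, cut out each whole Fusarium colony with its agar, bead-beat it, and measure Trichoderma DNA per colony by species-specific qPCR. Advance the strain only if it exceeds wild type.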